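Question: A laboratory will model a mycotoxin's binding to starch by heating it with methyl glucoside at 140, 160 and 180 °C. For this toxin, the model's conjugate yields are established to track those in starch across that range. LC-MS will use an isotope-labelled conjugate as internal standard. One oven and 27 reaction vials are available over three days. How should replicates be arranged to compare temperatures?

Model answer: Ion suppression is the obvious concern, but the labelled standard corrects for it.

A small molecule is representing a polymer, and replication would be wasted if the two reacted differently. That happens with citrinin, which methyl glucoside inexplicably consumes with hardly any detectable conjugate. Citrinin therefore needs real starch, α-amylase digestion and a search for products minus water and CO₂, such as m/z 369.154.

That error requires model and polymer to disagree, however, and for this toxin they are known to agree at these temperatures. Keep methyl glucoside, with no added starch arm. Run all three temperatures daily, three vials each, rotating their order. Average the vials within each oven run, and compare temperatures with day as a block.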